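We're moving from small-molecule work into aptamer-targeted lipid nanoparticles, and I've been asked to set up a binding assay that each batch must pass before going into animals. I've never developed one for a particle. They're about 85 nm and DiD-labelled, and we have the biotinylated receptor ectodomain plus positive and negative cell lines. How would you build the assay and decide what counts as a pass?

I'd use a bead-based flow cytometry assay for batch release and validate it against your cells. Receptor-coated beads vary less than cells, and they're easy to detect when individual 85 nm particles aren't.

Load streptavidin magnetic beads of about 3 µm with ectodomain, then block with free biotin and 1% BSA. Keep receptor density modest and fixed, because a crowded surface lets avidity hide a poor batch. Incubate about 50,000 beads per well with eight threefold LNP dilutions, starting around 100 µg/mL total lipid, for an hour at 37 °C. Use the aptamer's selection buffer, including its magnesium, and avoid detergent, which disrupts LNPs. Wash twice magnetically and record median DiD fluorescence on single beads.

Include receptor-free beads, scrambled-aptamer LNPs and competition with excess free aptamer. Repeat the curve in 50% serum from your animal species, since protein adsorption and nucleases can abolish binding that looks fine in buffer. Measure each batch's fluorescence per unit lipid too, so brighter particles don't pass as better binders.

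Run a reference batch on every plate and report relative EC50 and plateau, as multivalent binding won't give a true Kd. Reasonable provisional limits are an EC50 within twofold of the reference, a plateau within 30%, signal at least fivefold above scrambled, and at least 80% competition. Compare serum curves with the reference in serum. Repeat any run whose reference fails or whose replicate CV exceeds 20%. Refine the limits after five to ten batches, and make particles with half, a quarter and none of the usual aptamer to confirm that the assay rejects those that bind cells poorly.

For that comparison, stain both cell lines at 4 °C to limit uptake. Cells also become your fallback assay if the aptamer doesn't recognise the recombinant ectodomain.

Require acceptable size, PDI, encapsulation and endotoxin alongside binding. Store the reference in single-use aliquots under conditions you've shown preserve it, because a decaying reference makes every new batch look good.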